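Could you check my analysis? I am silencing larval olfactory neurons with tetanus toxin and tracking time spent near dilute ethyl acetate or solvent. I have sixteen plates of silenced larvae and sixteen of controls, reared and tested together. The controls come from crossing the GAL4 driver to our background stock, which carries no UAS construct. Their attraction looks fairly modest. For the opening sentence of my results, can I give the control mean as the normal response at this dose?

A control score arises from the odor's pull at that dose, the larvae's genetic background, and anything expressed in their neurons. That last contribution causes trouble when controls express inactive tetanus toxin, IMPTV. It can weaken attraction without cleaving synaptobrevin, so those controls may score between normal and silenced larvae.

Your control cross contains no UAS construct, so the offspring make neither form of the toxin. That source of underestimation is absent, and you can use their mean as you intended.

1. Calculate preference as (time near odor − time near solvent)/total time, and obtain one value per plate. Larvae sharing a plate are not independent replicates.
2. Average the sixteen control values.
3. Calculate the 95% confidence interval as the mean ± 2.13 × s/4, where s is the standard deviation across those plates.
4. Report this as normal attraction under your conditions, stating the genotype, dilution and test duration.

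If the value is modest, describe it that way. It needs no upward adjustment, and your existing plates are enough to write that sentence.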